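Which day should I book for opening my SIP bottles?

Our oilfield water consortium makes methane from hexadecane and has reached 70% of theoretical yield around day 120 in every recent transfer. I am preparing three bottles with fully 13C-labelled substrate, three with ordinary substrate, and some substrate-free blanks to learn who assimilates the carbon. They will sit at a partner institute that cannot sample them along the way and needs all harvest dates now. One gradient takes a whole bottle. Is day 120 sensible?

Methane production from uniformly labelled hexadecane can trail production from ordinary hexadecane by many weeks, even though carbon kinetic isotope effects are only a few percent. Your consistent transfers therefore predict only the controls. On day 120, the labelled cultures might contain little heavy DNA and be at a much earlier growth stage.

Give up same-day triplicates. Book the unlabelled bottles at 0.9, 1 and 1.15 times your usual duration, which means days 108, 120 and 138. Spread the labelled ones later and wider, at 1.05, 1.4 and 1.7 times, which means days 126, 168 and 204. Day 126 protects you if there is no delay. Reserve incubator space through day 240.

Before extracting each bottle, measure its methane, subtract the blank, and divide by 12.25 times the moles of hexadecane supplied. Compare heavy fractions between the labelled and unlabelled bottles whose values are closest, whatever their dates.

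The delay is unexplained and sparsely documented, and these multipliers are judgement calls. Use your own labelled timings for the next run.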